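To list the species of the diatom *Pseudo-nitzschia* in seawater, ecologists amplify DNA with genus-specific primers and count the product sizes. In the Arctic, those primers also match a diatom from another genus, padding the list. How specific a test is depends on what else lives in the sample.

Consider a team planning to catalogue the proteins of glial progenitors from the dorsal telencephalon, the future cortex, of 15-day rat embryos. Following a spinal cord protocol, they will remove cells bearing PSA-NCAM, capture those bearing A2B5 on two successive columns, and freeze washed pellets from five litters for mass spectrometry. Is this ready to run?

The team is borrowing an identity test from a different community of cells, so unfamiliar residents may pass it. Their antibodies correspond to the primers, and their catalogue could be padded with another cell's proteins. Ecologists can identify and drop a false product, but proteins in a pellet carry no record of their source.

The plan needs another week. In this tissue, only about 22% of the captured cells are anything other than neurons, and the second column won't help. Plate them on fibronectin/laminin in defined, serum-free medium with 10 ng/mL bFGF. Over seven days and two passages, the neurons die or fail to stick. Harvest when a sister dish shows none of the neuronal marker βIII-tubulin in 300 cells.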